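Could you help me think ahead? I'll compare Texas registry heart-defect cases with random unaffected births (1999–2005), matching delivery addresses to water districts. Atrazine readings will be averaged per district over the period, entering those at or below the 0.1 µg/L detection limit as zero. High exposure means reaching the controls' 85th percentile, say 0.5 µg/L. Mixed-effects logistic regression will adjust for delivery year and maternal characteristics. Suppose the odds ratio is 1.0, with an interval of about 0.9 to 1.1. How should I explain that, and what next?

Entering non-detects as zero stands out, because it understates district means. However, each such reading is too low by at most 0.1 µg/L, so no mean can be off by more than that, against a cutoff of 0.5 µg/L. Your cutoff is also a percentile, so what counts is the ranking of districts. Only those already near the boundary could swap categories, and the same rule applies to cases and controls. That is very unlikely to turn a meaningful association into an odds ratio of 1.0.

I would explain the result as a reasonably precise null. Mothers living in districts with average atrazine of about 0.5 µg/L or more had essentially the same adjusted odds of having a baby with a heart defect as mothers in the other districts. The interval is compatible with odds about 10% lower or higher, and argues against a larger overall association for that comparison. Keep the wording tied to what you measured, which is the long-term district average at the delivery address. It does not establish the safety of higher doses or brief peaks in early pregnancy.

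Next, write up the null with its interval and the exposure distribution. Report prespecified defect subtypes where numbers allow, treating an isolated positive cautiously. If you want to extend the work, the most useful step is to match dated water readings and early-pregnancy addresses to roughly weeks three to eight after conception, when the heart forms.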